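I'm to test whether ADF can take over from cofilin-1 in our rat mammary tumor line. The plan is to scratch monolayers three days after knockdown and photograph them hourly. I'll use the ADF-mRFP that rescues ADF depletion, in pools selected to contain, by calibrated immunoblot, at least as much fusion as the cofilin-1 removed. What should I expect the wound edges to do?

Too little protein is the first thing anyone would suggest, but the pools are chosen to cover that. Abundance isn't competence, though, and every molecule I'm adding carries an extra domain. Something like that can hinder one partnership while leaving another intact.

I remember this from ubiquitin assays. A short histidine tag on ubiquitin can make one target of an enzyme look poor while another target is modified normally, so the positive control gives no warning.

My positive control is the ADF rescue, and my vulnerable target is whatever ADF must do in cofilin's place. The analogy only tells me where to look. It's a particular fact about these cells that the fusion can fail there, possibly through reduced activity or access to partners. So I expect the edges may well keep moving too fast, tempting me to write "non-redundant". The evidence is narrow, and doesn't tell me whether my dose would overcome it.

What I must remember is that a fusion can pass self-rescue and fail cross-rescue when the untagged protein passes both. Success would count, but failure needs repeating. I'll make resistant, untagged ADF and cofilin-1, with the fluorescent marker produced separately, and test both knockdowns beside the fusion, unrescued cells and controls. I'll blot them together to compare levels. I expect untagged ADF to bring cofilin-depleted cells close to control speed, and I'll judge substitution on that arm.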